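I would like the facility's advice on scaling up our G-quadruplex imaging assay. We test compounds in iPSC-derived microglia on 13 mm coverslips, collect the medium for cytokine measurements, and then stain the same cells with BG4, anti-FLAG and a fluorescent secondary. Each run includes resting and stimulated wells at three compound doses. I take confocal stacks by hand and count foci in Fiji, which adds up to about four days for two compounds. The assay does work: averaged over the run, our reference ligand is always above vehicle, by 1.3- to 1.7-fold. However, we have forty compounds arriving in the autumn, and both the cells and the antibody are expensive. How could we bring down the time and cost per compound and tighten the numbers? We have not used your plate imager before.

We'd move you to 96-well imaging plates with automated acquisition and analysis, cutting cells and antibody per well roughly fivefold against 24-well volumes.

- Start with 15,000 to 20,000 cells and 40 µL of antibody per well, titrate BG4, and fill the edge wells with PBS.
- Image short stacks at 40x or 60x, confocal if available, and measure foci and nuclear intensity in 500 cells per well with CellProfiler.
- Scatter six vehicle and six reference wells across each plate and normalise within it, since your window is narrow.
- Split your existing reference data into resting and stimulated wells. In macrophages, LPS can erase pyridostatin's BG4 rise while cytokines stay suppressed. If your microglia behave similarly, averaging narrows your window.
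- Screen one dose in triplicate in stimulated cells, freezing the medium, but stain resting wells instead if their window is wider. Reserve the full design for BG4 or cytokine hits.

Before autumn, book a pilot plate with us, half vehicle and half reference, to establish whether triplicates can reliably detect 1.3-fold.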